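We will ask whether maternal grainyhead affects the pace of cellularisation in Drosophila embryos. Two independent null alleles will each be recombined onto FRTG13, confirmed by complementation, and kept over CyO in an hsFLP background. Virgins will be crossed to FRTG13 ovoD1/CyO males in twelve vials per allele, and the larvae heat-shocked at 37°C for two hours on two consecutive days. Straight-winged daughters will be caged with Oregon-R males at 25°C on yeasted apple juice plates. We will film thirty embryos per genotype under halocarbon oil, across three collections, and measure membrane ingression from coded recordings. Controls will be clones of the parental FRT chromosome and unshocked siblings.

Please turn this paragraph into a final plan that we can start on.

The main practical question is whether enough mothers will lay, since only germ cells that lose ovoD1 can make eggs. Mendelian ratios would make those mothers a sixth of the adults, but are the two chromosomes viable together? No calculation can answer that. Limited experimental evidence indicates that the standard 2R ovoD1 chromosome is lethal in combination with grainyhead mutations, perhaps through its insertion site. A small unshocked cross with each allele would show this by yielding virtually only curly flies. Neither twelve vials nor a different shock would help.

I would therefore mark the clones with maternally expressed GFP. Prepare both FRTG13 alleles as intended, then cross hsFLP virgins to FRTG13 ubi-GFP males, with the parental chromosome in parallel. Give larvae two hours at 37°C on two consecutive days and cage straight-winged virgins with Oregon-R males. Embryos lacking GFP come from homozygous clones, while unshocked siblings should lay only fluorescent ones. Since nothing removes the other germlines, measure the negative fraction first and scale collections to it. Sort before cellularisation, film thirty per genotype across three collections, and score the coded recordings.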